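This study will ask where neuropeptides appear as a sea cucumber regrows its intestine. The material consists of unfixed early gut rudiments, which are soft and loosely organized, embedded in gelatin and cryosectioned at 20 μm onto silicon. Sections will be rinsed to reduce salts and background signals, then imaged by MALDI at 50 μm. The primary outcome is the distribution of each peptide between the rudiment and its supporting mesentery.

Assigning peptides to regions requires that those regions survive preparation. Evaporating a rinse, whether under nitrogen or in a desiccator, creates capillary stress that can fracture weak tissue. We will therefore use critical point drying, which avoids a liquid–gas interface. The essential requirement is that sections stay wet from the first rinse until they are inside the dryer.

1. Each section will be photographed, dipped for 10 s in ice-cold 150 mM ammonium acetate, and moved at once to pure isopropanol for 30 s.
2. It will go directly into the chamber under about 10 ml of isopropanol, or enough to cover it.
3. Bone-dry liquid CO₂ will enter slowly for 90 s and at normal flow for 30 s.
4. A 4 min liquid CO₂ purge will follow, extended if solvent remains in our instrument.
5. The chamber will stay above 1200 psi and 31 °C for 4 min. It will be bled slowly to 550 psi, kept warm to prevent condensation, and vented.
6. After a second photograph, α-cyano-4-hydroxycinnamic acid will be sublimed to about 0.2 mg/cm².
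7. Sections will spend 225 s at 85 °C in a humidity chamber with 1 ml of 5% acetic acid to draw peptides into the matrix, and will then be imaged.

The benefit is known only qualitatively, in planarians, and peptide recovery is unmeasured. Before committing the main samples, we will assign adjacent sections to nitrogen, desiccator and CO₂ drying and score new cracks, peptide intensity and off-tissue signal. Ordinary drying will be retained if it performs equally well.

For the final analysis, we will confirm background removal and register ion images to nuclear-stained neighbors, checking that known neuropeptides follow the expected anatomy. Some tissue may still be lost, and those pixels will be treated as missing. We will draw no conclusions about lipids or small metabolites, which the solvents may remove.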